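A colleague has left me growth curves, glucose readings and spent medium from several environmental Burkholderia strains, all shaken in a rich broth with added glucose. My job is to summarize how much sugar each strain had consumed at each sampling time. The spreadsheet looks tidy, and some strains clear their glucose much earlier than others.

Before subtracting anything, I need to know how much of that glucose merely became gluconate. It can hold most of the sugar carbon outside the cells until they use it later, and a genome without an annotated glucose dehydrogenase does not rule it out.

I will measure gluconate across the series, check for 2-ketogluconate, and add both to glucose. Six times the drop in that molar total gives carbon consumed. From the spreadsheet alone I can state only a ceiling, and true consumption could be close to zero.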